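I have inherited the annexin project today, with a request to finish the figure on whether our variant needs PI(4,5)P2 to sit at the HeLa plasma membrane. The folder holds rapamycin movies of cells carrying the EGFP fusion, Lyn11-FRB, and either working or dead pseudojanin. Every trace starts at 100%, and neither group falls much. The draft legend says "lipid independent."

What I lack is a cell without Lyn11-FRB. That anchor might already have displaced protein in both groups, and traces starting at 100% would never tell me. The evidence for this is thin, so I'll measure it.

I'll match expression with and without anchor and compare raw L = 100 × M/(M + C), from mean membrane and cytosol brightness. I'll also give anchor-free cells roughly 14 hours of constitutive 5-phosphatase IV expression, active or inactive. If only the active form lowers L, that legend has to change.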